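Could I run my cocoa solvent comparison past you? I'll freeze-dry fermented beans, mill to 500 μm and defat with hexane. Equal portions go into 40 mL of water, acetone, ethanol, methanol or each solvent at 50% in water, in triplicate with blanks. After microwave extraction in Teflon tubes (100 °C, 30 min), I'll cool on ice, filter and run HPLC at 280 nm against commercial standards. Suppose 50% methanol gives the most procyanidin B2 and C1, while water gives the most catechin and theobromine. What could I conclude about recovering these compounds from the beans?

Freeze-drying and hexane defatting should remove little of these polar compounds, and Teflon is effectively inert. The hot solvent, however, is also a reaction medium. At 100 °C for 30 minutes, particularly in water, epicatechin can epimerise to (−)-catechin, which ordinary HPLC cannot distinguish from native (+)-catechin. Cocoa typically contains roughly ten or more times as much epicatechin as catechin, so even 5 to 10% conversion could raise the catechin peak by half or double it. That is plausible here and enough to change the winner.

The same heating, aided by fermentation acids, can epimerise and cleave B2 and C1, releasing more monomers, while larger procyanidins may replenish them. These changes depend on the solvent, so they will not cancel across the comparison. Blanks and unheated standards will not reveal them. Theobromine is stable under these conditions.

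Water could therefore be called best for theobromine, and 50% methanol best for net B2 and C1 yield under this treatment. Water's catechin lead probably reflects catechin made during extraction and would not establish better recovery from the beans. Heating epicatechin, B2 and C1 separately in each solvent with bean matrix, alongside unspiked samples and a cool extraction, would separate conversion from recovery.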